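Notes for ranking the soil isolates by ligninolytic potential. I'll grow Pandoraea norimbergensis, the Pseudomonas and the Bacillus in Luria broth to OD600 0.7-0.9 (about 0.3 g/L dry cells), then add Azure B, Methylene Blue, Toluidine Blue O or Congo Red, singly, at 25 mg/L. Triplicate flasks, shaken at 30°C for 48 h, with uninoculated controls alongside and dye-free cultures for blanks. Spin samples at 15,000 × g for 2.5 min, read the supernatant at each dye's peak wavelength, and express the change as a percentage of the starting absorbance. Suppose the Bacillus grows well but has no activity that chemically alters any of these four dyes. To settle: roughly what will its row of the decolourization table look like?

Let's start with what the spectrophotometer sees, which is coloured dye still in the liquid after the spin. Dye that has been destroyed and dye that has gone down intact with the cells give us the same drop. Our uninoculated flasks cover spontaneous fading and binding to glass, and our dye-free cultures cover background colour, but neither contains cells and dye together.

So would an inactive Bacillus bind these dyes? Its thick wall is rich in negatively charged teichoic acids and carboxyl groups, and Azure B, Methylene Blue and Toluidine Blue O are all cationic stains. Congo Red is anionic, but it binds strongly to proteins and polysaccharides, helped by the salt in the broth.

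Now we can ask whether there is enough biomass to matter. We start at 0.3 g/L and probably grow to roughly 1 to 2 g/L, against only 25 mg/L of dye. At 1.5 g/L, a loading of just 5 mg per gram removes 30% of the colour, and 15 mg per gram removes 90%. Those are modest loadings for bacterial biomass. Salt and broth components will compete with the cationic dyes, so we should expect partial removal, but keeping the loss under 5% would require binding below about 1 mg per gram.

We should therefore expect the Bacillus row to show substantial apparent decolourization despite no chemical change. As rough estimates, that means tens of percent for each of the three blues, perhaps 15 to 60%, and quite possibly half to nearly all of the Congo Red, with blue and red pellets in the tubes. The exact values and order depend on the strain's surface, but it could outrank a real degrader. Before ranking, we should inspect the pellets, extract them with a solvent checked for dye recovery, and count only dye missing from supernatant and pellet together as possibly transformed. Killed cells at matched final biomass would give us a further, approximate measure of binding.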